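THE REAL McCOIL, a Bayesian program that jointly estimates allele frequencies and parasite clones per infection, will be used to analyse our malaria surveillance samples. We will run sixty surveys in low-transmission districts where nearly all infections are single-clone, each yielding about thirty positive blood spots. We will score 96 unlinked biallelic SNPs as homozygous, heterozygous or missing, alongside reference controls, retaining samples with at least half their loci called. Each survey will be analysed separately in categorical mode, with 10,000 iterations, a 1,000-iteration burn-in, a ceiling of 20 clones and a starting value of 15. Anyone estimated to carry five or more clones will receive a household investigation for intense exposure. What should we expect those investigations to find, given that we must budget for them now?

Sixty surveys of thirty samples give about 1,800 estimates, so even a 1% false flag rate would mean eighteen household visits. With true five-clone infections very rare, errors could dominate the list. How easily could they arise?

Would occasional false heterozygous calls suffice? At a minor allele frequency of 0.3, two unrelated clones make about 42% of loci heterozygous, and five make about 83%. Miscalling even 10% leaves a single clone far short. Missingness alone also seems harmless, since at least 48 loci remain. A badly noisy or contaminated spot could reach the threshold, but that requires gross failure.

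Could thirty samples leave allele frequencies too uncertain? They give a standard error near 0.08, enough to blur neighbouring clone counts but hardly to turn one into five. Local relatedness matters more, because loci that barely vary look homozygous however many clones are present, weakening the evidence against high counts.

Does the starting value then get forgotten? With informative loci, each homozygous call strongly favours fewer clones, and the chain should descend quickly from 15. However, frequencies and counts are estimated together. In a small, nearly clonal survey, high counts and extreme frequencies can partly accommodate each other, slowing that descent. A short burn-in does not guarantee convergence, and sixty separate runs offer sixty chances for trouble. One stalled run could flag many people together, despite their having almost no heterozygous calls. I cannot put a reliable frequency on that.

I expect few real five-clone infections, and I think most investigations triggered by the raw output would find no exceptional exposure. I am fairly sure of that, but less sure how many flags will appear. Budget a small contingency, releasing it only after the flagged survey gives the same answer in longer chains started at one clone, and the flagged sample shows extensive heterozygosity on repeat genotyping.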